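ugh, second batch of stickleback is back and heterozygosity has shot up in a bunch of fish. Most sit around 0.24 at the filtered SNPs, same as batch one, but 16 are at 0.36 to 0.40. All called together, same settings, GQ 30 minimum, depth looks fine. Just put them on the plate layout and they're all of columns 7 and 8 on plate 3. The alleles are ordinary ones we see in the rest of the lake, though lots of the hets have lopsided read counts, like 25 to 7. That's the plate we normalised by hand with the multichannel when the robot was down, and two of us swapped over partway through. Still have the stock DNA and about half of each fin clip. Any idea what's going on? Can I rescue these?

Those 16 almost certainly contain a second fish's DNA, which explains the ordinary alleles and lopsided hets. My bet is reused tips or double loading at the handover.

To confirm, check whether each fish's low-count alleles match another fish in the same row, starting with nearby columns, including 7 against 8. Check the columns after the handover for shifted samples too.

You can rescue them by remaking the libraries from stock DNA, with a blank and two good fish as controls. If dirty tips could have entered the stocks, or heterozygosity stays high, re-extract from part of each clip. If you only get one sequencing slot, go straight to the clips.

Meanwhile, drop the 16 and rerun the joint calling, since filtering won't reliably recover their genotypes.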